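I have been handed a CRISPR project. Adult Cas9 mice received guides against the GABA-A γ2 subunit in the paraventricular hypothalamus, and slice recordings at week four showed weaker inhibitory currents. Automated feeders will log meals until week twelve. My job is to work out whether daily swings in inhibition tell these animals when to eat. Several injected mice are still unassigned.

These meal logs will come from neurons deprived of inhibition for months, which can kill them. They can record well at week four and be dying by weeks eight to twelve. Since lesions here cause obesity and flatten feeding rhythms, I could mistake missing cells for missing timing.

So the spare mice go to histology at four, eight and twelve weeks. I will stain for cleaved caspase-3 and count neurons independently of the viral reporter, alongside control-guide animals. More patching would only sample survivors. The evidence for death is mostly qualitative, so I need my own time course to compare with the onset of feeding changes.

The timing question needs inhibition preserved but held steady. I will request mice carrying floxed γ2 plus a Cre-activated constitutive copy, and inject Cre in adulthood to avoid developmental compensation. I must confirm near-normal, constant protein at four times of day, inhibitory currents without a day–night difference, and survival to the endpoint. Flattened feeding in those mice would implicate the rhythm itself.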